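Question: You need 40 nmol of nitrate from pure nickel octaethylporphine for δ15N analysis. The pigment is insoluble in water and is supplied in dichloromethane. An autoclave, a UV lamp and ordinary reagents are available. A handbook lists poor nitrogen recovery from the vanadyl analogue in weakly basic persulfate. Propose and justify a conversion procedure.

Model answer: The only evidence of difficulty comes from a single formulation. Such a failure cannot distinguish a resistant material from an inadequate reagent. Blaming the porphyrin here could lead to oversized aliquots and a needless pretreatment.

The dried vanadyl complex actually gives nearly complete conversion, without irradiation, in 0.05 M persulfate with 0.5 M NaOH. Weaker recipes probably fail because decomposing persulfate exhausts their base. The nickel complex may behave similarly, but this must be tested.

I would size for full conversion, taking 10 nmol of pigment per vial. Half the splits would receive six hours of UV in dichloromethane. All would be dried and autoclaved with 1 mL of the strongly alkaline reagent for 55 minutes at 120°C, alongside matching blanks. I would retain irradiation unless both sets gave nearly 40 nmol of nitrate and the same δ15N.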